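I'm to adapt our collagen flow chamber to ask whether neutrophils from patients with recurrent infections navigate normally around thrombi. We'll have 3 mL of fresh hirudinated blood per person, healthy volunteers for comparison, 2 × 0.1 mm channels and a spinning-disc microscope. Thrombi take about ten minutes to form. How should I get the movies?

My instinct is to clear the channel and film a tidy, unchanging scene. But that would halt one process in order to watch a reaction to it, and a signal that needs constant renewal dies away once production stops.

These thrombi probably give off attractant only while they recruit platelets. Whatever the mechanism, rinsing or stopping the pump leaves healthy neutrophils slower and without their upstream heading. Everyone would look defective, and I could blame a patient's cells for my own preparation.

I'll make the movies in moving whole blood, then, with the thrombi still growing. Adding 1 µM DiOC6 and 2 µg/mL Hoechst to the tube avoids any rinse. For 100 s⁻¹ I need 20 µL/min, so 0.6 mL plus dead volume covers ten minutes of growth and twenty of filming. I'll outline the thrombi at successive times, and confirm that volunteers' cells crawl upstream before interpreting any patient's tracks.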